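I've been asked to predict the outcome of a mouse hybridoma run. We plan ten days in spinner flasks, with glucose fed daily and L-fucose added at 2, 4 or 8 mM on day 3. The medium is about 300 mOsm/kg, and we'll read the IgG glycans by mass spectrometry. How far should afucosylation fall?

Osmotic stress comes to mind first, but another 8 mOsm/kg on 300 is too little to worry me.

The imbalance bothers me more: one modest helping of a precursor, and a chemical cousin served afresh each day. A precursor so outnumbered may contribute little, whatever it could do in quantity. With fucose outnumbered by glucose, I suspect we'll see little or no fall, and be tempted to call this hybridoma unresponsive.

I can't put a number on it. In CHO cells, fucose can fail as a bolus but succeed when swapped for a substantial part of the glucose. Even there, labs report different outcomes, and larger, repeated dosing might explain it as well as the ratio does.

To check in our cells, I'll add flasks in which fucose makes up 8, 17, 33 and 67% of the sugar mass at every feed. I'll follow titer and residual glucose, easing the fraction down if glucose is exhausted. Then I'll compare afucosylation, excluding high-mannose glycans, with glucose-only controls before calling fucose inactive.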